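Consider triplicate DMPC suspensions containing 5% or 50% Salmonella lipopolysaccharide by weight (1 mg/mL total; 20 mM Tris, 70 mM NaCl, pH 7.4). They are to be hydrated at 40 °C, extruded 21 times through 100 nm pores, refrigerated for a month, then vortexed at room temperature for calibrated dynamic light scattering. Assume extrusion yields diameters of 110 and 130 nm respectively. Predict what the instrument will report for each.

The instrument should report roughly 110 nm for 5% lipopolysaccharide and 130 nm for 50%, with some scatter among triplicates. A month below DMPC's transition temperature of about 24 °C raises the possibility of aggregation or fusion, but substantial growth would require vesicles to stick together or merge. Lipopolysaccharide gives both preparations a negative charge and a hydrated sugar coat that oppose close contact, and the buffer has no added divalent cations to bridge them. The suspensions are also dilute, and vesicles this large lack the curvature strain that makes tiny sonicated ones fuse readily. Vortexing should disperse loose clusters. Slight upward drift is possible, especially at 5%, but both should remain near their extruded sizes.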